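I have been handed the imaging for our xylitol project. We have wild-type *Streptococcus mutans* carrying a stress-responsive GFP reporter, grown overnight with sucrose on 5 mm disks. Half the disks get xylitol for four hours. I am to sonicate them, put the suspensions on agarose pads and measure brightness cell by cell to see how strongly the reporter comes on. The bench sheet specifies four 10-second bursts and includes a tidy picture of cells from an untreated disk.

The picture supporting those four bursts comes from an untreated disk. Four hours in xylitol can toughen an existing biofilm even as growth slows, apparently because the induced lectin GbpC ties cells to the glucan around them. My segmentation would reject the leftover clumps, possibly losing the strongest responders and understating induction. That bias is an inference, so I will compare brightness after short and long sonication.

First I need pilot disks from both groups, given 4, 8, 12 or 16 cycles. Each goes into 750 µl of buffered saline in an ice-cold cup horn at full amplitude, for 10 seconds on and 10 off. In at least three transmitted-light fields per sample, I will divide the area of objects larger than a pair by total cell area, remembering that this understates thick clumps.

The shortest routine that disperses the more resistant group becomes the routine for every disk. Twelve cycles is my starting guess. Before collecting data, I will confirm that aggregation is similarly low in both groups and that controls have kept their fluorescence and viability.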